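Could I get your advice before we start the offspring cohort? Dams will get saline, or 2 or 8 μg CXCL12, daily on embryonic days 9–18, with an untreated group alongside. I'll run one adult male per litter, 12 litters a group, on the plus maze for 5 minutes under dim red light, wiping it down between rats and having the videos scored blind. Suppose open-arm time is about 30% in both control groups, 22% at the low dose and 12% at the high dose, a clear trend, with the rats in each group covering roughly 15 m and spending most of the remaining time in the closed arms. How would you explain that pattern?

I'd read that as a dose-dependent increase in anxiety-like behaviour in adult male offspring after maternal CXCL12 treatment.

Rats on the plus maze balance exploring against avoiding exposed places. Your controls spend about 90 seconds in the open arms, compared with 66 at the low dose and 36 at the high dose, so that balance shifts steadily towards avoidance.

My first question would be whether the treated rats simply move less, because a sluggish animal can stay in a closed arm without being anxious. That would need to show up as reduced travel, though, and every group covers roughly 15 m. They're equally active and are choosing different places to spend their time. The remaining time is mostly in the closed arms, so lingering on the centre platform doesn't explain it either.

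Could ten days of injecting the dams be responsible? The saline dams get the same handling, and their offspring match the untreated ones, which points to CXCL12 itself. One male per litter gives you 12 independent observations per group, while consistent lighting, cleaning and blind scoring leave little room for a testing bias.

I'd go ahead as designed and report the dose trend with litter as the unit, showing distance travelled alongside it. That pattern would support the conclusion that CXCL12 given during gestation produces a lasting increase in open-arm avoidance in the sons.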